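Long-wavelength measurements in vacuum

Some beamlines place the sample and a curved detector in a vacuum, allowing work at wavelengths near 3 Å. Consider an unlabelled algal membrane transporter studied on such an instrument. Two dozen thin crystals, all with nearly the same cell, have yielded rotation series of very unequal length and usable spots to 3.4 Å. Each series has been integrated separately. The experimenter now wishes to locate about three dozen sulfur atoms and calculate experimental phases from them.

The longer wavelength strengthens sulfur's anomalous scattering, but it also increases absorption. The differences remain small, and errors surviving ordinary scaling may mask them. The choice of merging software can thus separate a solved substructure from a failed search.

Before blaming the samples, pool every consistently indexed, unmerged series in phenix.scale_and_merge, leaving Friedel mates separate. The program corrects scales locally in reciprocal space and weights the series to retain anomalous signal. Lower minimum_datafile_fraction to about 0.05, or further if needed to admit the shortest series. Remove crystals that are truly non-isomorphous, but keep those that merely lack anomalous correlation by themselves.

Be ambitious about data quantity, since a multiplicity of sixty may fall short. A few hundred, with overall I/σ well past 100, is a safer goal. Truncate where SHELXC shows d″/σ of about 1.3–1.4, allow SHELXD up to 10,000 trials, and verify any outlying high-scoring solutions through density modification.

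These figures come from limited experience and may not transfer between instruments. Check the benefit by running the same search on differently merged data.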